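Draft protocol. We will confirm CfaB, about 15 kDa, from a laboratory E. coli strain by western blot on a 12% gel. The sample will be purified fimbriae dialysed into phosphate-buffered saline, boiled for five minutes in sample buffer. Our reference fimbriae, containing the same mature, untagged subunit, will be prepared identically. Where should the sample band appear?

Comments. Identity here rests on two lanes agreeing in position, and a molecule's travel can depend on what is loaded with it. For that to mislead, the lanes must differ in their other contents. They do when CfaB is loaded in whole-cell lysate, which can hold it above the pure protein and make a correct product look wrong. Your two samples, however, are both purified and in one buffer. Expect level bands near 15 kDa, and proceed as drafted.

1. Boil similar amounts of each preparation in sample buffer.
2. Run them side by side with a ladder, then blot.
3. Accept the identification if the bands align.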